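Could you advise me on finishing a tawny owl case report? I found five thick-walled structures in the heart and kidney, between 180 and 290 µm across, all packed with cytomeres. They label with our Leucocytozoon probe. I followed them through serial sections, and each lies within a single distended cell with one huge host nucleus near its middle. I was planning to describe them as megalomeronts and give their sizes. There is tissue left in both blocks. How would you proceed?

I would go ahead and call them megalomeronts. The deciding observation is that each occupies one distended cell with a huge host nucleus. That nucleus is the central body, and you have found it in all five.

The name becomes doubtful when a big, walled Leucocytozoon structure has no demonstrable central body. It could then be a mass of small meronts within a blood vessel, with the vessel wall passing for a capsule. That calls for smooth muscle actin staining, read together with any lining cells, luminal erythrocytes and branching. Your serial sections already place each parasite in a single host cell, so you can save the remaining tissue and write up what you have.

First, give each structure an identifier and list the sections in which it appears. This keeps repeated profiles of one parasite from being counted separately.

Second, choose the widest profile of each and measure two perpendicular diameters with a calibrated scale. Say whether you included the capsule, and measure its thickness and the central body separately. With only five, I would list the individual values by organ.

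Third, describe the cytomeres and whether merozoites are visible, so readers can judge maturity. If you also see ordinary meronts, which are usually below 50 µm, report them in their own category.

Fourth, record any compression, necrosis, hemorrhage or inflammation nearby, and whether each capsule is intact. Blood can enter a ruptured megalomeront, so red cells at a tear would not change your diagnosis.

Fifth, photograph an H&E level through the central body and pair it with the nearest hybridized section. The first image documents the stage, and the second documents the genus.

Your summary can then read: "Five Leucocytozoon megalomeronts, 180 to 290 µm in diameter, were present in the heart and kidney, each within one enlarged host cell containing a central body."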